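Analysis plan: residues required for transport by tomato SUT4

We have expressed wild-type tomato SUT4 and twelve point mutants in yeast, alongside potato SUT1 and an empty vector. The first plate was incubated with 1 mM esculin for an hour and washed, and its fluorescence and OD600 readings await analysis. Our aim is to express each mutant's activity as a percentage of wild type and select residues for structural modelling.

Ranking will wait until the wild type clearly exceeds the empty vector. SUT4 proteins tend to have low affinity, and a functional one can read at background with 1 mM esculin even while SUT1 performs well. Every percentage would then have noise as its denominator.

We will first repeat the wild type and vector at 8 mM esculin in 25 mM citrate, pH 5, for 60 minutes at 30 °C. After two washes, we will calculate F, the fluorescence (367 nm excitation, 454 nm emission) divided by OD600. Parallel wells will receive 20 mM sucrose, glucose or sorbitol. Sucrose must inhibit more than either control, although partial inhibition is sufficient.

These conditions have limited support from potato SUT4, and results elsewhere are mixed. We will therefore verify the choice at 1, 2, 4 and 8 mM, each fully dissolved and paired with vector cells.

Once separation is reproducible, all mutants will be rerun at the chosen concentration and scored as 100 × (F mutant − F vector)/(F wild type − F vector). If the wild type remains at background, we will test radiolabelled sucrose.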